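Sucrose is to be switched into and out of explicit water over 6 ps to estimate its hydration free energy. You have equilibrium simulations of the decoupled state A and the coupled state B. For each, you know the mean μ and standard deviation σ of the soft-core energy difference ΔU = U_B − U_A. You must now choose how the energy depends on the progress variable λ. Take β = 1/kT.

Question 1: Why does linear coupling waste work here?

Answer: Water remains inside the appearing sugar and is ejected late, irreversibly.

Question 2: What should replace it?

Answer: Keep soft cores and use enveloping distribution sampling, U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))]. Choose E = (1−λ)μ_A + λμ_B and initially s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Include E's movement in the work, and add μ_B to the A-to-B Bennett estimate.

Question 3: Why must s be negative?

Answer: That sign steers ΔU toward the moving target E. Straggling water triggers stronger coupling, which clears the cavity earlier and lowers dissipation.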